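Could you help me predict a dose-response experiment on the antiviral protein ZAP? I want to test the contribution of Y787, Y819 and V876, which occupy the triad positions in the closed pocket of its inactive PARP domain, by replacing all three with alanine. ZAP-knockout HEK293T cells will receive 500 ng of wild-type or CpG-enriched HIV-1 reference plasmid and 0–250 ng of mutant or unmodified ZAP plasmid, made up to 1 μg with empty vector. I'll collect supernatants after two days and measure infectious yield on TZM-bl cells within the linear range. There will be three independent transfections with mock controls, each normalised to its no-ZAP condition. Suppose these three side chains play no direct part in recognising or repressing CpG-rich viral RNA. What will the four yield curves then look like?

At face value, both ZAPs should suppress CpG-enriched virus equally with increasing dose, while both wild-type virus curves stay fairly flat, dipping at high doses.

That assumes equal plasmid gives equal protein. However, these side chains pack a closed pocket, and replacing two tyrosines and a valine with alanines will probably destabilise the domain and lower ZAP levels. Normalising to no ZAP cannot correct this.

I therefore expect the mutant's CpG-enriched curve to shift rightwards, with higher yields than unmodified ZAP gives, while the wild-type virus curves differ little. This would mimic a direct role. Blot ZAP at every dose and compare yields at matched protein levels.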